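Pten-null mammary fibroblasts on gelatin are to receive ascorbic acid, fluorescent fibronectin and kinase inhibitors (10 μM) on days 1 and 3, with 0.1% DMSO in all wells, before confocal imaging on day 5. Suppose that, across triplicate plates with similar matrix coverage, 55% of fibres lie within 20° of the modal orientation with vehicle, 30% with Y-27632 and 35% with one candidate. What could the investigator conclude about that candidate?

The scale of the effect is best judged against a random matrix. A window of 20° on either side of the mode covers 40° of a possible 180°, so randomly oriented fibres would score about 22%, or slightly more because the mode is chosen from the data. Vehicle at 55% is clearly aligned, Y-27632 at 30% is close to random, and the candidate at 35% produces about four fifths of the reference inhibitor's reduction.

Four days of DMSO exposure could conceivably affect the fibroblasts. However, 0.1% is generally well tolerated and is present in every well, so any baseline shift is shared. To explain a 20-point difference, the solvent would have to interact strongly with the candidate in particular, and nothing suggests that. The vehicle cultures also align well, leaving ample range to detect inhibition.

A compound could also lower alignment by killing cells or halting their growth, leaving a sparse matrix. Similar coverage argues against a loss large enough to explain this result, although nuclear counts would reveal a subtler contribution from cell density. The more relevant limit concerns mechanism, since many kinase inhibitors affect several kinases at 10 μM. That restricts attribution to a target without undermining the observed effect.

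The investigator can conclude that the candidate, at 10 μM, substantially reduces fibronectin fibre alignment by these Pten-null fibroblasts without grossly reducing matrix coverage. It is a credible hit, with an effect approaching that of ROCK inhibition. The resemblance does not establish that it acts through ROCK or through its nominal target. A dose series, followed by a structurally unrelated inhibitor or target knockdown, would test that attribution, and phospho-myosin light chain staining would indicate whether reduced contractility is involved.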